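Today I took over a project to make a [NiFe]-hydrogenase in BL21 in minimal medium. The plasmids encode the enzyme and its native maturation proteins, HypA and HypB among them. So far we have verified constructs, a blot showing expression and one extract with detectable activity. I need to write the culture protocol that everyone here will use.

Copying someone's nickel dose could cost me activity, since the optimum varies between labs and nobody knows why. Autoinduced in M9, Cupriavidus necator soluble hydrogenase needs just 1 µM, permease or not, and 25–100 µM can hurt. The regulatory enzyme under IPTG can profit from 100 µM even alongside a permease. With evidence this mixed, I should test our strain. I will grow three cultures apiece with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, track growth and U/mg, and specify the smallest addition that gives top activity.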